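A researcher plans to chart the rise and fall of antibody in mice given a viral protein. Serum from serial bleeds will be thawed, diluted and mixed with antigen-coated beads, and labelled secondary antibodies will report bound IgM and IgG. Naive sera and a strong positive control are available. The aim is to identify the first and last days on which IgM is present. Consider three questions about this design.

**1. What will happen to the apparent IgM window?**

It will tend to shrink at both ends. Unheated mouse serum reads roughly two- to tenfold low at 1:20 in bead assays, so faint early and late IgM scores negative while the strong control still passes. Further dilution brings back abundant IgG but leaves faint IgM undetected.

**2. Why does this happen, and must the explanation be complete before acting?**

Active complement suppresses the signal, and heat inactivates it. Heat may also make epitopes more accessible, although that is only a possible contribution to the gain. The choice of preparation doesn't depend on settling that point.

**3. What should the researcher do?**

Heat all sera once at 56°C for 30 minutes and test at 1:20. Derive separate IgM and IgG cutoffs from identically treated naive sera, because heating raises them. Since results differ between labs, first run weak bleeds and negatives on one plate, prepared both this way and the usual way. Chart the response with heated serum if it tells them apart more clearly.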